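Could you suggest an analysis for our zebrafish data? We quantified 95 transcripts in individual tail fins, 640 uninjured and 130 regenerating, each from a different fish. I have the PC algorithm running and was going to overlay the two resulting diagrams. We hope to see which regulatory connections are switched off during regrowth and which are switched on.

An overlay would make weak connections common to both states look switched off, because 130 fins often cannot reveal them. I would score edges by how often they recur in resampled fits, and handle your two questions differently.

For connections switched off, bootstrap each group with replacement at its own size, 640 and 130. Take the uninjured frequency minus the regenerating frequency. Please resist balancing the groups here. Although some shared edges will slip through, balancing usually costs more in real discoveries than it saves in false ones.

For connections switched on, reuse the regenerating bootstraps and subtract the frequency from repeated draws of 130 uninjured fins without replacement. Your regenerating data keep all their power, and AUROC is generally as good or better. Precision may not be, so try the full-size subtraction too if follow-up is expensive.

Finally, simulate plausible networks at your two sample sizes to check both rankings and set thresholds, for instance by maximum F1. The scores are heuristics, supported mainly for sparse, roughly linear Gaussian systems.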